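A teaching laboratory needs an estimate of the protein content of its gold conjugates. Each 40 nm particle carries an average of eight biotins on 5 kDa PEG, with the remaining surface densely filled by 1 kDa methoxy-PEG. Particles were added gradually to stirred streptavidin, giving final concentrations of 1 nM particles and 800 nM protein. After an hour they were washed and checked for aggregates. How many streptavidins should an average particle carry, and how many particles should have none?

The final loading is the accumulated result of individual binding events, so begin with their rate.

1. Let f be the fraction of occupied biotins. There are 8 nM sites and 800 nM protein, so the free protein concentration C is effectively constant. Dissociation is negligible over an hour, giving df/dt = kC(1 − f), where k is the association constant at the particle.

2. Integrating from an initially empty surface gives f = 1 − exp(−kCt). The familiar assumption of full occupancy holds whenever kCt is much greater than one.

3. Decide whether anything makes k unusually small. That happens when sparse biotins sit within dense PEG as long as their tethers. Burial can then reduce k from about 10⁷ to 10²–10³ M⁻¹s⁻¹, leaving most particles empty at low nanomolar protein concentrations, even in hundredfold excess. Such particles need a shorter background and a functional loading measurement. Here, however, the tether is 5 kDa and the background is only 1 kDa. The biotin reaches well beyond its neighbours, so that cause is absent.

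4. Check the margin. The product Ct is 8 × 10⁻⁷ M × 3,600 s, or about 0.003 M·s. Even allowing k to be a hundred times below its solution value gives kCt near 300. Thus f is effectively one, and the exact constant does not matter.

5. Convert sites to proteins. Sparse biotins in excess streptavidin each take approximately one protein, so the mean is m = 8f, or about eight. This is an upper estimate, since one streptavidin may occasionally hold two tethers.

6. Random placement of ligands gives approximately Poisson counts. The empty fraction is therefore exp(−8), or about 0.03%.

The ordinary saturation calculation is appropriate. The laboratory can quote a nominal loading of about eight streptavidins per particle, treat empty particles as negligible, and use its preparation unchanged.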